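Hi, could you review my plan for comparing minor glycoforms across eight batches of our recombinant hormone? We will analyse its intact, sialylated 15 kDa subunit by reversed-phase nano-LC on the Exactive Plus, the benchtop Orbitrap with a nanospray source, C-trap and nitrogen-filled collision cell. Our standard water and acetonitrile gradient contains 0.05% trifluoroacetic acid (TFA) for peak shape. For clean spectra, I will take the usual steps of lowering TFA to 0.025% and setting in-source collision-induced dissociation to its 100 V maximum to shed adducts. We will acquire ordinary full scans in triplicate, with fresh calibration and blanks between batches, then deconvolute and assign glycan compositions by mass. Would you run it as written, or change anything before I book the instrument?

Your comparison depends on small peaks being real glycoforms, so the question is what the method could create or hide.

Halving TFA may broaden the chromatography, but it should affect batches similarly, and mass provides most of your separation. Carryover and mass drift are covered by the blanks and calibration. I would leave those alone.

TFA also pairs with the protein's positive sites, however, and halving it still leaves about 3 mM, a vast excess. Satellites spaced by 114 Da from abundant glycoforms could therefore persist and bury minor ones. You are relying on the source voltage to remove them, but that works by heating the whole ion, and sialic acid linkages are, as a matter of known glycan chemistry, especially fragile. Losing one removes 291 Da and produces exactly the mass of a legitimate, less sialylated glycoform. Even a few percent loss from a major species could dominate a minor one. Triplicates would agree, and the spectra might look excellent.

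Would equal treatment of the batches cancel this? It would not, because the false signal scales with each batch's more sialylated forms. A 15 kDa ion does spread energy over many bonds, so damage at 100 V is a risk rather than a certainty. Equally, that voltage might not clear the adducts.

Simply turning it down could exchange one artefact for the other, but you have another place to remove adducts. The nitrogen-filled cell can gently activate ions that are already desolvated, then cool them before they return to the C-trap. Ordinary full scans generally leave that activation unused. I think it has a reasonable chance of giving a better compromise, although it too can strip sialic acid.

I would therefore book a short pilot on one batch before the full series. Compare source settings from low to 100 V, with and without the lowest collision-cell energies in all-ion fragmentation mode. Choose the gentlest combination that suppresses the 114 Da satellites without raising the ratio of less to more sialylated forms, then fix it for all eight batches.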